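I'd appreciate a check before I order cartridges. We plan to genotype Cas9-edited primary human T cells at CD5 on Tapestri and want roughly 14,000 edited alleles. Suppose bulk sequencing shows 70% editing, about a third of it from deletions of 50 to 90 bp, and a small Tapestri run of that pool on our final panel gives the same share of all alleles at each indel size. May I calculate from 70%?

Yes. Abundant long deletions would ordinarily give me pause, because at a PDCD1 site with many of them in primary human T cells, Tapestri reports editing well below bulk and fewer deletions over about 40 bp. The check for that is to compare indel-length histograms from one pool, and your small run supplies it. With your final panel, both assays report those deletions at the same frequency, so the bulk allele rate is a reasonable basis. Order enough for 14,000/(2 × 0.70), or 10,000 genotyped cells, allowing for your normal recovery.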